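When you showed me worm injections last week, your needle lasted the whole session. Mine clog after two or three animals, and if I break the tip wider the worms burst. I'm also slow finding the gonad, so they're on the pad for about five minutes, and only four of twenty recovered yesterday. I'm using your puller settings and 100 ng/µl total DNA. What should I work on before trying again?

Work on time on the pad first, because five minutes of drying is probably what is killing them. The clogs are most likely debris in the mix, and 100 ng/µl is fine.

1. Practise finding the gonad without injecting. Mount one well-fed young adult at a time, and look for the clear, grainy core bordered by nuclei in the distal arm. Aim to finish within a minute or two.
2. Spin the mix at full speed for 10 to 15 minutes, move the top portion to a clean tube, and load from that. If needles clog before touching a worm, repurify the DNA.
3. Let worms crawl on an unseeded plate first, since bacteria block tips too.
4. Keep the tip fine, enter at a shallow angle, and stop once the gonad fills. For a clog, try a clearing pulse or brush the tip gently on the pad, then change needles. Load three or four beforehand.
5. Add recovery buffer or M9 immediately afterwards and let the worm float free before moving it.

Before your next real session, mount and recover ten worms without injecting. Nearly all should survive. If they die even within two minutes, use thinner pads or breathe on them to slow drying. If only injected worms die, use a finer tip and less pressure.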